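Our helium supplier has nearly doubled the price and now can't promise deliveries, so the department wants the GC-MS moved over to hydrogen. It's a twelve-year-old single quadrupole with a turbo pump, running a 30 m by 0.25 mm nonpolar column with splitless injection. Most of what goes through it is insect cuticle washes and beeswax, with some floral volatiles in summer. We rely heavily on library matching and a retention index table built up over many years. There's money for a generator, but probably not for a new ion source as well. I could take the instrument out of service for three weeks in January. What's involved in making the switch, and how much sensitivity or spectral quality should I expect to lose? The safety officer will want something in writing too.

Switching should work with your existing source. Expect roughly two to five times poorer signal to noise. Hydrocarbon spectra usually hold up, but some unsaturated or oxygenated volatiles may match less well.

1. Confirm hydrogen compatibility with the manufacturer.
2. Document leak detection, automatic shutoff, vented split and pump exhausts, and power failure procedures for your safety officer.
3. Run alkanes and reference extracts on helium first.
4. Fit new stainless tubing, traps and a 20 m by 0.18 mm column of matching phase and phase ratio. Translate methods at about 0.7 mL/min with pulsed splitless injection, avoiding chlorinated solvents.
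5. Bake out, allow two weeks for background to settle, then rerun your references. Retention indices should shift only slightly.

Keep a helium cylinder for trace floral work.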